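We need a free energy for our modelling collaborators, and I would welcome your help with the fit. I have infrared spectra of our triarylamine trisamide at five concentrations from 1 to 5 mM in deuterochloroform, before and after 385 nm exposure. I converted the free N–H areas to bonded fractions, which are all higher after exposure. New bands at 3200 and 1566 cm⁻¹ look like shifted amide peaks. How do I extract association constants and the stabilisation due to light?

Hold off fitting the exposed series, because those fractions are only upper bounds. Your new bands match radical cations and their apparent mixed-valence aggregates. Slight oxidation depletes free N–H far beyond the radical fraction, so even after subtracting that fraction, a fit could invent stabilisation.

First, fit the dark series, provided it has equilibrated. Next, check whether exposure increases the 3290 and 1655 cm⁻¹ bands over age-matched dark controls, and whether prompt scattering agrees. That would establish assembly, although the fractions would remain ceilings. Meanwhile, tell your collaborators that these data establish no stabilisation by light.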